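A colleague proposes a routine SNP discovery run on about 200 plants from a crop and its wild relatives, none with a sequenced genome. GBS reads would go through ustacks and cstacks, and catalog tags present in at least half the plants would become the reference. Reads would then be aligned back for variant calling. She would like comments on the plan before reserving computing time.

I recommend two changes, both to the way the reference is made.

The larger potential gain is in merging. With some plant GBS data, cstacks reports only a fraction of the tags that samples really share, and diverse multi-species material can lose the great majority. The run finishes normally, so she would have no prompt to investigate. High depth brings on losses in certain finger millet libraries, but it is not known whether depth matters in mixed-species panels, and modest coverage is no assurance.

She should keep the per-plant ustacks runs, export their consensus sequences with plant identifiers, and concatenate them into a FASTQ file with filler quality values. Running ustacks on this file with -m 1 does the merge. For varied material, -M 2 -N 4 is a usable place to begin. Any polyploids will need values that bring alleles together while keeping subgenome copies distinct. Her 50% filter can then be applied by counting the different identifiers in each merged tag.

The second change comes between filtering and alignment. Her plan leaves nearly identical tags in the reference, and these hide SNPs, probably because they are alleles that each draw their own reads. She should search the filtered tags against themselves with blastn, group those matching at 98% or more, and retain one per group. Alignment and calling can then proceed as proposed.

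A pilot will show how much the merging method matters for her plants. It should include the highest-depth samples and the most distant relatives, with equivalent mismatch limits and the same presence cutoff in both programs. Comparable totals would justify keeping cstacks. If ustacks yields far more and contains nearly all the cstacks set, she should adopt it after checking the added tags for repeats and excess heterozygosity.

She should book the run with the ustacks merge as the default and collapse the reference in either case.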